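Tidying a sample changes the answer if the part removed carries something that the rest lacks. I've just read about two examples.

In surveys of food bacteria, primers for the gene gyrB also copy its relative parE. Deleting those reads looks like good housekeeping, but some species yield mostly parE, so they appear much rarer than they are.

In estimates of adaptive evolution, very common variants are often dropped. Without recombination, these include mildly harmful mutations carried upward by beneficial ones, and omitting them exaggerates adaptation. In both cases, the rejected pile needed examining.

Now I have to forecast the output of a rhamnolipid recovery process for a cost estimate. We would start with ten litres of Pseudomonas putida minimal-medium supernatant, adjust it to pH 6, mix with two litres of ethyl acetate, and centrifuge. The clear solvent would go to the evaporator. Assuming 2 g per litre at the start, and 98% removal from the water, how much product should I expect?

The tempting figure is 19.6 g, but that assumes the material we skim around is empty, just as those analysts did. Our clear solvent is their retained data, and our rejected pile is the interphase between the liquids. They can restore deleted records, whereas I have no proven way to reclaim product from that layer.

I couldn't deduce its behaviour from those examples, but it is known to be appreciable at pH 6, and probably traps rhamnolipid in protein. We could lose a third or more, making my cost per gram too optimistic.

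I'll recommend pH 3.0, where the interphase is slight, and specify no lower, because it is heavy at pH 1. Then I'll extract a small portion and base the forecast on recovery in the solvent itself: HPLC concentration times measured organic volume, divided by the starting mass.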